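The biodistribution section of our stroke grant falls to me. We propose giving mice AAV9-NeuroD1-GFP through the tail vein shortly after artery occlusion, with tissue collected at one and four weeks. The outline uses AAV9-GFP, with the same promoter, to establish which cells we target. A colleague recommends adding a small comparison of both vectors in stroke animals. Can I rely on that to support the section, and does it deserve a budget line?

What stands out is that a reporter is speaking for another cargo, delivered by blood to injured brain. With PHP.eB, that substitution fails badly: a week after stroke, roughly half of GFP-only cells are endothelial, against roughly 1% of NeuroD1-GFP cells, which are mostly neurons. AAV9 might or might not do the same, but without the comparison I could build an aim around cells our therapy barely labels.

I can trust the comparison to reveal a gap that large under the conditions I test, since it looks directly at our construct. It is weaker evidence that dark vessels express nothing, as endothelium can contain cargo RNA while showing little GFP. Measuring that RNA in endothelium isolated regardless of fluorescence seems a reasonable supplement.

I will budget about three stroke mice per vector at each of days 3, 7 and 28, at our proposed dose and injection time, plus healthy reporter controls. We will score GFP against CD31, NeuN and NeuroD1 in matched lesion regions, and base every targeting claim on the NeuroD1 animals.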